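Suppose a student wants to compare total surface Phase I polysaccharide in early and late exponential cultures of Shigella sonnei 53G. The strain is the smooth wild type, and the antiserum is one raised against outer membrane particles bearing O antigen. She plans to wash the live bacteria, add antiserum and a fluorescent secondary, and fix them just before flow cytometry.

**1. In what circumstances does staining live S. sonnei give a misleadingly low signal?**

It does so in the deep-rough ΔgalU mutant, which has no O antigen on its LPS but makes an amino-bearing capsule of the same polymer. Polyclonal Phase I antiserum labels those cells poorly and inconsistently while they are alive. They need overnight agitation in 0.5% formalin in PBS at room temperature before washing and staining.

**2. Does this student need that extra night?**

No. Her bacteria are wild type and carry O antigen linked to LPS. Such cells stain live with antiserum against O antigen-bearing outer membrane particles, so her order of steps is sound.

**3. What will her signal represent, and how should she proceed?**

It will represent accessible polymer without separating capsule from LPS. Since she wants the surface total, that suits her question. She should stain both cultures live, fix afterward as planned, and compare their mean fluorescence after subtracting each one's secondary-only control.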